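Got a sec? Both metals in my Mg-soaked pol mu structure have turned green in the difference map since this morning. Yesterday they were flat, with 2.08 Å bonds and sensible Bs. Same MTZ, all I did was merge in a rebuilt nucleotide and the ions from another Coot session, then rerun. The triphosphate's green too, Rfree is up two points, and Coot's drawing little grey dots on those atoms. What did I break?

You've almost certainly brought those atoms in at zero occupancy, which is what Coot's grey dots mark. They contribute nothing to the calculated structure factors, so their density comes back green and Rfree rises.

Open the merged PDB and look at the occupancy column, just before the B factor, for both Mg ions and the whole nucleotide. Set the zeros back to 1.00, or to yesterday's values if you had partial occupancies or alternate conformations. You can do that in a text editor or through Residue Info in Coot. Check the rest of the file for stray zeros too, and restore yesterday's B factors for those atoms, since they may have drifted with no data holding them.

Before rerunning, make sure the merge left only one copy of each ion and the nucleotide. Merging can also change chain IDs or residue numbers, so check that your LINK records, metal restraints and occupancy groups still point to the right atoms.

After a few cycles, the green should be gone, with bonds near 2.08 Å and Rfree about where it was. If the zeros return, look for an occupancy setting in the refinement script. If the file has become a mess, go back to yesterday's model and bring in just the nucleotide with its occupancies corrected.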